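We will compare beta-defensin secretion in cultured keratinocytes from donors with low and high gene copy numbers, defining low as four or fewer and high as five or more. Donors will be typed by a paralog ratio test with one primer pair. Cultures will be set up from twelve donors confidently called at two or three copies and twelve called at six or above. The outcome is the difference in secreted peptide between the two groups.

Group membership will be assigned directly from the paralog ratio test. A lone primer pair can miss a copy carrying a primer-site variant, giving a confident call that is one too low. That matters when exact counts are needed, or when a call lies immediately below a cut-off, as a call of four would here.

Our donors will have calls of two, three, or at least six. Adding one copy to a low donor gives at most four, which is still low. Adding one to a high donor leaves that donor high. The error therefore changes nobody's group, and confirmation by a multi-marker assay is unnecessary.

We will run known-copy reference DNAs on each typing plate and apply the normal confidence filter. Secreted peptide will be measured blind to group and normalised to total cell protein. Replicate wells will be averaged to give one value per donor.

We will compare log-transformed values between the groups with Welch's t-test, and report the ratio of geometric means with its 95% confidence interval.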